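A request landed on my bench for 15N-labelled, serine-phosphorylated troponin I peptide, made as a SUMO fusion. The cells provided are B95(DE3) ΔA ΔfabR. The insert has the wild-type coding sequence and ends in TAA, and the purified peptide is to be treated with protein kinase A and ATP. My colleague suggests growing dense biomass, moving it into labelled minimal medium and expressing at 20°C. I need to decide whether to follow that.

This host lacks RF1, which would worry me if phosphoserine were encoded at an amber codon. Dense labelling cultures can then give plentiful protein with ordinary residues misread into the site.

Here, though, the serine has its normal codon and the kinase adds phosphate afterwards. There is no amber site to misread, so complete labelled medium would buy me no fidelity. I'll grow the biomass, transfer it, induce at 20°C and purify as suggested, then confirm by mass spectrometry that the kinase has added 80 Da per site.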